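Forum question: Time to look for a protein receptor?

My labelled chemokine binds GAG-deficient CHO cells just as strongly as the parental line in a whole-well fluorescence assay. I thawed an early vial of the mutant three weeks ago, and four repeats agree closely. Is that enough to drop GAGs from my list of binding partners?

Best answer: A culture labelled GAG-deficient can consist largely of cells that make heparan sulfate (HS), even a few weeks out of an early vial. Whole-well readings average them in, and your four repeats would all inherit that error. Evidence on how often or why this happens is thin, so test your flask.

On your next binding day, run both lines through a cytometer with anti-HS antibody 10E4, a live/dead stain and secondary-only controls. Give them an hour in medium first if you trypsinise. The positive fraction of the mutant, f, tells you the damage: you see only about (1 − f) of the real gap between the means.

Should the culture prove mixed, clone it at 0.5–1 cell per well and screen around twenty microscopically confirmed single colonies. Bank one negative and one positive clone. Compare their chemokine binding on ice by flow, after subtracting their own unstained medians, and keep restaining as you go.

Equal binding above background to truly negative cells would support HS independence. Other GAGs would still need their own test.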